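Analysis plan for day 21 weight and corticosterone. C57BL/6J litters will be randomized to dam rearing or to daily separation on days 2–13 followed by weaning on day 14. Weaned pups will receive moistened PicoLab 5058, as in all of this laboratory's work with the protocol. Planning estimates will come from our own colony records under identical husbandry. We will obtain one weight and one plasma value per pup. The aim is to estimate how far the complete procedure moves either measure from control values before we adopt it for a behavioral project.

The study will use the existing feeding routine and a standard two-group comparison of litters.

Weaning food can mislead in this model when pups receive recovery gel alone, which lowers day 21 weight and raises corticosterone, or when an effect obtained on gel is used to plan work on chow. Here, both the experimental pups and the planning records come from the same moistened complete chow. That food keeps both measures near dam-reared values, so no gel supplement, additional diet group or adjustment to the planning estimates is required.

1. The litter will be the experimental unit. We will average pup values within each litter for each outcome, since littermates share a mother and a treatment assignment.

2. We will take the standard deviation of litter means from the colony records and specify the smallest difference that would matter to the behavioral project. We will enroll about 16 × (SD/difference)² litters per group, giving 80% power at two-sided α = 0.05, and use the larger of the numbers for the two outcomes.

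3. Blood will be collected within a fixed daily window, promptly after the cage is first disturbed. Samples will be coded and balanced across assay plates.

4. We will compare litter means with Welch's t-test and report each difference with its 95% confidence interval. Little or no corticosterone increase is expected, and such a result will not be treated as a technical failure.

5. Differences will be attributed to the complete procedure, which is the treatment being randomized. The methods will give the chow product, formulation, amount and feeding window.

6. If both intervals exclude differences as large as those specified, we will adopt the procedure as leaving weight and corticosterone near control values. Otherwise, we will carry the estimated differences and their intervals into the design of the behavioral project.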